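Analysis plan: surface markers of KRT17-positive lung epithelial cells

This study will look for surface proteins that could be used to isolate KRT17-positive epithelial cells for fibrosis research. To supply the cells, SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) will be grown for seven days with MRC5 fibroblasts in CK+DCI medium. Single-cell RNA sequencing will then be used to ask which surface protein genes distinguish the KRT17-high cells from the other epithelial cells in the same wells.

Rationale. In this medium, MRC5 cells lower SFTPC and NKX2-1 in this line within a week and cause a subset high in KRT17, KRT8 and CLDN4 to appear. That makes coculture the wrong way to measure how closely baseline iAEC2s match primary type 2 cells, and such benchmarks should use feeder-free iAEC2s. The present study makes no such comparison. The altered cells are the material we need, so coculture is appropriate.

Culture. Each 24-well insert will receive 10,000 iAEC2s and 50,000 MRC5 cells in 100 µL of 1:1 Matrigel and medium. This gives five fibroblasts per iAEC2, a ratio at which the subset appears. Parallel inserts from the same suspension will receive no fibroblasts and serve as controls. Both arms will be fed CK+DCI and harvested on day seven, since KRT17 and KRT8 also rise somewhat during longer feeder-free culture.

Collection. We will sort live EPCAM-positive cells from both arms and capture them on the same day. No SFTPC reporter gate will be used, because it could discard the cells of interest.

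Analysis. After routine quality filtering and removal of residual fibroblasts, we will cluster the epithelial cells and identify the target subset by joint expression of KRT17, KRT8 and CLDN4. Within each independent coculture, we will sum counts separately for that subset and for the remaining epithelial cells. A paired comparison across cultures will rank surface protein genes by enrichment. Candidates that are also abundant in the controls will be moved down the list.

Reporting. We will describe the subset as resembling the transitional cells of fibrotic lungs, without claiming that they are the same. It may arise by conversion of SFTPC-positive cells or by expansion of an existing minority, and marker selection does not depend on settling this. We will proceed with the seven-day coculture and take the leading candidates forward to antibody staining.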